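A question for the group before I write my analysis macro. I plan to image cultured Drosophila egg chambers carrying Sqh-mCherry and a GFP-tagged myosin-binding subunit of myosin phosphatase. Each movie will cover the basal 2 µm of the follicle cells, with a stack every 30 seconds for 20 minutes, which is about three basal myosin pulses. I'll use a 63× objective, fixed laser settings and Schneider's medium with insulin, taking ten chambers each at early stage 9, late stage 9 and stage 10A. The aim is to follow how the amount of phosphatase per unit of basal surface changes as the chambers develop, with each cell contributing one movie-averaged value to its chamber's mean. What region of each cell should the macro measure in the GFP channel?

My first thought is to threshold Sqh-mCherry and measure GFP inside that mask. That suits asking what is recruited to myosin fibers, but I want phosphatase per unit of basal surface. Basal myosin builds up between early stage 9 and stage 10A, so the mask would cover a changing fraction of the cell and miss any phosphatase outside the fibers. A fixed central box also samples a changing fraction, because the cells grow.

Should I trim off the cell edges? That makes sense for apical pulses, where a bright adherens junction belt can swamp the medial signal. In main body follicle cells, though, that belt lies well away from the basal 2 µm, and phosphatase at the basal periphery is part of what I want to count. Stretched anterior cells are thin enough for the slab to include their apical side, but they aren't the pulsing population of interest.

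Could the pulses distort a whole-cell value? Redistribution within the footprint leaves its mean unchanged, and averaging about three cycles across many cells should smooth out exchange with deeper cytoplasm. Identical acquisition should make fractional bleaching similar across stages, and the basal surface faces the coverslip throughout, so depth changes little. None of this argues for a smaller region.

I'm confident the ordinary choice is right. The macro should measure the entire basal footprint of each main body cell lying fully within the slab, following its outline through the movie, with no intensity threshold or edge exclusion. It should sum the background-subtracted GFP over the 2 µm, divide by the footprint area in each frame, and average over the movie.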